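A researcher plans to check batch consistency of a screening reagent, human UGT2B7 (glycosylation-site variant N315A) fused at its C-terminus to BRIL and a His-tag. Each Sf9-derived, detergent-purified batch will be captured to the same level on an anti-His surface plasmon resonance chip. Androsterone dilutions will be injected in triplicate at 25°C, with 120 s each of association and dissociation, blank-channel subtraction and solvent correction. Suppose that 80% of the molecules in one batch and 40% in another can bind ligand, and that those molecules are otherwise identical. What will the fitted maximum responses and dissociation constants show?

The anti-His surface captures tagged protein whether or not it can bind androsterone. Equal capture levels therefore give equal total protein, but one surface carries twice as many functional sites. The maximum response, Rmax, is proportional to the number of those sites. The dissociation constant, KD, is the concentration that fills half of them and does not depend on how many there are, since flow keeps the free androsterone at the injected concentration.

Could losing the glycosylation site through N315A alter the stability of the ligand-bound enzyme? It might shift affinity relative to wild type, but both batches carry the same mutation and their binding-competent molecules are identical. Any effect is shared and cannot change this comparison.

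The 80% batch will therefore give about twice the fitted Rmax of the 40% batch, at roughly 0.8 and 0.4 of the theoretical maximum, while the KD values will be the same within experimental error.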